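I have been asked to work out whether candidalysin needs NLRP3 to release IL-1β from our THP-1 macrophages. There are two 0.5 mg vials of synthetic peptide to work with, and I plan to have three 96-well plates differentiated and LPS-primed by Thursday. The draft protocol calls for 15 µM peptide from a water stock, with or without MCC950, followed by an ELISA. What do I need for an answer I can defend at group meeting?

The draft could give me a yes that holds only for that stock. Water leaves candidalysin full of microparticles and about ten times less cytotoxic than DMSO does. In THP-1 cells, NLRP3 blockade cuts the IL-1β from 10 µM water-prepared peptide but spares that from an equally damaging 1 µM prepared in DMSO. Whether the particles themselves set off NLRP3 is unproven.

So one vial gets 151 µL of neat DMSO, making 1 mM, and 1 µM becomes my main dose. Because the outcome varies from lab to lab, the second vial goes into water for a check of our lot. I'll look at both at 10 µM under 200× magnification, with vehicle alongside.

Thursday's plates will get 0.1, 1 and 10 µM of each for three hours, without serum and at 1% DMSO. Half the wells will have 2 µM MCC950 an hour beforehand, and nigericin will confirm that it works. I'll read LDH too.

I will say that dissolved candidalysin uses NLRP3 only if MCC950 suppresses the particle-free response.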